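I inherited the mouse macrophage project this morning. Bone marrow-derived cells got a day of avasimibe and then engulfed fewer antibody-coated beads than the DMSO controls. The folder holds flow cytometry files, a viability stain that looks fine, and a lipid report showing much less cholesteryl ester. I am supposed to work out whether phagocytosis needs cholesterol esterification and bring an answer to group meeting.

Ester loss won't settle this. Avasimibe also suppresses glucosylceramide synthase in activated human CD4+ T cells, though I can't assume that for macrophages. I'll measure plasma membrane hexosylceramide/ceramide and divide each mouse's treated ratio by its DMSO ratio. Consistently getting less than one would flag the synthase.

Above all, I need bead uptake with pactimibe, at matched ester depletion, and with the selective synthase inhibitor eliglustat. D-PDMP is too promiscuous. If only eliglustat copies avasimibe, I'll favour the synthase. If only pactimibe does, leaving sphingolipids alone, I'll favour esterification.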